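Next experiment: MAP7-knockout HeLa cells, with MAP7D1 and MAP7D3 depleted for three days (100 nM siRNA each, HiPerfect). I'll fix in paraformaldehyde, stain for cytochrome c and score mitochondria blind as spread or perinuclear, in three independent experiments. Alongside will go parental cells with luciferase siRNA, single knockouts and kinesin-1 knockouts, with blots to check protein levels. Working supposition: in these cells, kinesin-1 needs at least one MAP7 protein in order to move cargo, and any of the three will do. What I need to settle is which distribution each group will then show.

Let's begin with what we actually see. Cytochrome c staining marks where mitochondria sit, which reflects kinesin-1 pulling outward, dynein pulling inward, and anchoring. If kinesin-1 stops while dynein continues, mitochondria gather near the nucleus. If the MAP7 proteins were unnecessary, the triple-depleted cells would stay spread.

Could we get clustering by damaging the tracks instead? We are removing three microtubule-binding proteins, so microtubule density or stability might shift somewhat. But to mimic kinesin loss, we would need to lose much of the peripheral network, and HeLa cells don't depend on these proteins to assemble interphase microtubules. Wholesale track loss would also disable dynein, tending to leave mitochondria scattered. That makes it an unlikely source of tight clusters, and a tubulin co-stain would show it readily.

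Could rounded or dying cells fool us? Rounding crowds everything around the nucleus, but we can recognize it, and apoptotic cytochrome c release gives a diffuse stain. Scoring flat interphase cells with distinct mitochondria avoids both.

Could leftover protein hide the effect? Since any one family member suffices, a cell that escapes either siRNA will stay spread. Three days normally allows substantial depletion and ample time for mitochondria to move, and our blots will show the average loss. We should expect some escapers, though probably too few to obscure the shift.

So we predict spread mitochondria in parental cells with luciferase siRNA and in each single MAP7-family knockout, where the remaining members compensate. Kinesin-1 knockouts should show strong perinuclear clustering. MAP7 knockouts depleted of both MAP7D1 and MAP7D3 should also be mostly perinuclear, resembling the kinesin-1 knockouts, probably with a somewhat larger minority of spread cells.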